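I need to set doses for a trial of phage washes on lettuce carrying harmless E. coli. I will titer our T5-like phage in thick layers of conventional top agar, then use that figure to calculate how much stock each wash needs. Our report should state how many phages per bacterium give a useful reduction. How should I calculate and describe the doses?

Fix the titer first, since every dose inherits its error. Conventional 0.5-0.75% agar gives this kind of phage a count two- to fourfold below that in 0.3% agar. You would apply more phage than you reported, making the wash look more potent.

Titer in 10 mL of 0.3% agar over a 1.5% base, and keep that recipe throughout. Avoid substituting equally dilute agarose, which lowers counts by about a third and at least halves plaque width. Divide the mean plaque count by the milliliters plated and by the dilution, expressed as a fraction, to get plaque-forming units (PFU) per milliliter. The stock volume needed is the desired PFU per bacterium, multiplied by the number of bacteria, divided by that titer.

You can safely write, "Doses are based on titers in 0.3% agar, as firmer overlays give lower counts." Claiming that firm agar prevents infection would overreach, since the missing plaques could just be invisibly small. So would claiming to have counted every infectious particle. Report PFU per bacterium and name the overlay.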